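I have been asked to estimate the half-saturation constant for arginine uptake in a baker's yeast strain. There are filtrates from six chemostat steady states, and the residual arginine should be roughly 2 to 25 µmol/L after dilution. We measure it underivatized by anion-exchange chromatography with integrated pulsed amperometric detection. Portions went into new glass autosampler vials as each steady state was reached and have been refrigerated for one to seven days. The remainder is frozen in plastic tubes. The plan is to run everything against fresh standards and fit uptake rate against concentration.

The constant depends heavily on the lowest concentrations, so I need to know what the vials have done to those. My instinct is to worry about adsorption, but with this separation the likely error is upward. Arginine is barely retained, and unwashed glass gives a peak at almost the same time, even with pure water. I should expect about half a µmol/L of apparent arginine when fresh and two or three after a refrigerated week. That could double my lowest point and make the yeast's affinity look weaker than it is. Fresh standards cannot cancel a signal that grows during storage.

Those sizes rest on little evidence, and the substance is unidentified, so my first job is to measure it here. I will inject pure water from our glass vials and from polypropylene vials, both freshly filled and after seven days at 4 °C. I will convert each peak to apparent arginine, b. The percentage bias is about 100 × b/C, where C is the true concentration in the vial, so staying below 5% requires C above 20b.

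For the fit, I will dilute the frozen reserves into polypropylene and use it for standards and blanks too. A slight, steady negative signal there would be unsurprising. If I had to use glass, I would soak it in detergent for 12 hours, rinse it thoroughly with pure water and dry it at 80 °C. It would still need stored blanks, because washing is only known to help fresh ones.

Next I will verify a quadratic calibration over about 1.5–30 µmol/L and rerun standards regularly, since electrode response falls within days. I will run uninoculated medium alone and spiked at three levels, aiming for 90–110% recovery. Any medium peak needs confirming by an independent separation, and I will not subtract it as a constant, because the cells may consume its source. Then I can fit the curve.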